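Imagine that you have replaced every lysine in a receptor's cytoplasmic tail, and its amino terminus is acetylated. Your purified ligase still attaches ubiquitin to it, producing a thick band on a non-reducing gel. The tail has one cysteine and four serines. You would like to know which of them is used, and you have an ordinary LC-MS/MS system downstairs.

You might expect such fragile bonds to vanish during preparation. Yet from a thick band, enough can survive boiling, electrophoresis and trypsin to be identified. So withhold thiol reductants and iodoacetamide, digest the band, and look for 114.0429 Da on cysteine, serine and threonine. The evidence is slim, so verify survival using a charged E2 and its active-site serine mutant. Heat and prolonged mild alkali still take a toll. When material is limited, use SDS without heating, and when a site eludes you, test a short pH 5 digest, standards included.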